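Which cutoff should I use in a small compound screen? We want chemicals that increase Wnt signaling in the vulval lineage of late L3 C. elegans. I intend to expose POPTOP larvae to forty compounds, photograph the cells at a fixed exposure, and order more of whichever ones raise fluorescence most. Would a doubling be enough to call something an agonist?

No cutoff can establish that by itself. In the L4 somatic gonad, multicopy POPTOP can brighten when repression is expected, including two- to threefold in warmed mutants of the activator LIT-1. If your cells behave similarly, a compound that blocks an activator could top your list. Yours is another tissue and stage, and findings vary among labs, so checking the direction matters most.

Raise wild-type and temperature-sensitive lit-1 reporter animals side by side. The L4 schedule is 48 hours at 15°C followed by 24 hours at 23°C, so adjust it to finish at late L3. Keep unshifted sets too, and match stages when imaging. Brightening specific to the mutants means intensity cannot classify your compounds, while dimming makes your intended reading plausible. With no change, confirm that LIT-1 was inactivated and use another readout.

Then evaluate the compounds as follows.

1. Subtract background and divide by the corresponding value for stage-matched vehicle controls.
2. Retest bright hits with POP-1 or SYS-1 reduced, putting both fragments in one vector for any double RNAi. Losing the rise establishes dependence on that protein, although endogenous targets might still behave differently.
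3. Image GFP::POP-1 and LIT-1::GFP in the vulval cells, because a whole-animal Western may hide a local effect. Extra nuclear POP-1 could come from reduced export or higher expression.
4. Score vulval fates, and count seam cells as indirect support, expecting 16 per side in controls. Start any RNAi comparisons in mothers, at reduced strength for essential genes, since feeding from hatching can miss losses.
5. Pair the counts with the posterior/anterior nuclear GFP::POP-1 ratio in seam sisters. About 0.75 is normal, and about 1 means asymmetry is lost. Counts alone are ambiguous because LIT-1 depletion and overexpression both reduce them.

List your hits as compounds that raise POPTOP, and reserve "candidate agonist" for those whose localization and fate results agree.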